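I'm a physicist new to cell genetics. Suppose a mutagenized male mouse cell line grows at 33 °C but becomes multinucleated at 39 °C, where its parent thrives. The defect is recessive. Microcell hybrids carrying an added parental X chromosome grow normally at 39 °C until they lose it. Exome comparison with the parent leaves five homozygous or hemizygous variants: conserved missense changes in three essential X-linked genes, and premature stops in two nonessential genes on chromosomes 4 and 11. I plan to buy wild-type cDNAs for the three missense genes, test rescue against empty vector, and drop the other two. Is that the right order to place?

The strongest evidence is the chromosome transfer. Growth returns with an added parental X and fails again when that chromosome is lost, which makes reversion or an unrelated adaptation unlikely. A male line also needs only one hit to expose a recessive X-linked defect. A missense change in an essential protein fits well, since six degrees of warming can disable a marginally stable protein needed for division.

The premature stops still merit consideration, because losing a normally dispensable gene can cause heat sensitivity. However, an added X does not replace a gene on chromosome 4 or 11. For either stop to be the main cause, roughly doubling the dose of some X-linked gene would have to compensate completely. That is possible, but it requires an extra coincidence when three direct candidates already exist. An autosomal fragment carried along during transfer is similarly unlikely, as it would have to disappear together with the X.

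The exome could have missed a regulatory or structural change on the X, but that possibility would not favour buying either autosomal cDNA. Even if one stop sensitizes the cells to an X-linked mutation, the hybrids indicate that restoring the X-linked function should suffice. Recessiveness likewise suggests that a wild-type cDNA will work in the presence of the mutant protein.

Yes, this is very probably the right order. Buy the three X-linked cDNAs, test each against empty vector for growth and normal nuclear number at 39 °C, and leave out the other two.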